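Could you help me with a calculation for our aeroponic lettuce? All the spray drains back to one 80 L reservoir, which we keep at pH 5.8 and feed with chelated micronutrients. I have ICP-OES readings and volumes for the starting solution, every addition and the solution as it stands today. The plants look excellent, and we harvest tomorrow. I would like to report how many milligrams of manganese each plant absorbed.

Most people would divide the manganese lost from solution by the plant count, but that gives only an upper bound. Anywhere from none to over half of that loss may be absent from the plants, roots included, even with chelation and steady pH.

Tomorrow, separate young leaves, mature leaves and roots, then dry, weigh and analyze each. Multiply dry mass (kg) by manganese concentration (mg/kg), add the products, and divide by the number of plants sampled. If you cannot analyze tissue, report depletion per plant as a maximum, with no fixed discount.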